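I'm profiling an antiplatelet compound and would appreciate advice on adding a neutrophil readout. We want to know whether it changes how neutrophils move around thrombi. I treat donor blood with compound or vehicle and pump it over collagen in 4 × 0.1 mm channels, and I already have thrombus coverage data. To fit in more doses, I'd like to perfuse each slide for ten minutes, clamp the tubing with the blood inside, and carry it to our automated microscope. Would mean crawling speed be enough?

Bring the pump to the microscope, even if that means fewer doses. Clamping slows neutrophils and abolishes their upstream preference although blood remains inside. Your vehicle control would lose the very behavior the compound might affect. The cells probably follow attractant plumes from growing thrombi, though those plumes have not been measured directly.

Add 1 µM DiOC6 and 2 µg/mL Hoechst to hirudinated blood and use it within three hours. Your channels need 40 µL/min for 100 s⁻¹, so allow 1.2 mL each plus dead volume. Wait ten minutes, then image for twenty with the blood still moving.

Speed is not enough, because platelet inhibitors such as aspirin can remove direction while leaving speed intact. For crawling cells, also score step angles against the flow and distance to the nearest thrombus edge, updating the outlines over time. Compare each channel's distances with as many randomly placed tracks, matched for speed and length.

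Confirm that vehicle cells head upstream before interpreting any dose. Keep one clamped channel to measure what stopping does in your setup.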